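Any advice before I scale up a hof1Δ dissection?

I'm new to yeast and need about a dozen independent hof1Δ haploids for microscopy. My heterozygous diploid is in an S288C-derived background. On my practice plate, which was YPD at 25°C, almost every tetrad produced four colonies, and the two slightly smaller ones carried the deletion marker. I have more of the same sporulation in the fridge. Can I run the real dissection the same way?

Yes, carry on with YPD at 25°C.

The case that calls for different plates is hof1Δ in W303. In that background, the spores die on rich medium at 25°C, yet most survive on synthetic glucose medium at the same temperature. On YPD you would see tetrads with just two colonies, neither carrying the deletion marker.

Your practice plate shows that this isn't happening to your strain. You get complete tetrads with two marked colonies apiece, so the ratio of mutants to wild types is about one, just as a heterozygote should give. Some backgrounds tolerate the deletion better than W303 does, and yours is evidently among them. There are no missing mutants for another medium to rescue.

Digest and dissect as you did before. Ten or so tetrads should cover your dozen isolates with some to spare. Confirm the marker, determine mating types and promptly freeze mutants of typical size from several different tetrads. It is normal for them to be somewhat smaller than their sisters.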